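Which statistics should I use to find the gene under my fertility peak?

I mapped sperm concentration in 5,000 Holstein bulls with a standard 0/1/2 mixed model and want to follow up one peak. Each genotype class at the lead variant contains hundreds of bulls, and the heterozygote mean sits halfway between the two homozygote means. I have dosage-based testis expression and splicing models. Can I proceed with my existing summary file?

An allele can change splicing copy by copy yet reduce fertility only in homozygotes. When that happens, additive tests lose signal, and recessive statistics make better input for gene mapping, even with dosage models. Your heterozygotes fall midway, however, so this locus acts additively and your existing file is the right one. Pass its unthresholded statistics to S-PrediXcan for expression and splicing, apply Bonferroni correction to each, and run coloc.abf around the peak. Keep significant genes with PP.H4 above 0.8. Recessive recoding would only cost you power here.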